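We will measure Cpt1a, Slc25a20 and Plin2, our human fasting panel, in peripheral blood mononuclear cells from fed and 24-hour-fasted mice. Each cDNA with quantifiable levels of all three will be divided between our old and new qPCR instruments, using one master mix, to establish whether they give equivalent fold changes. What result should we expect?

Markers moved between species may stop tracking the treatment, which matters whenever their direction is used to declare success. In these mouse cells, Cpt1a and Slc25a20 may not clearly rise and Plin2 can fall, for reasons unknown. A fasting response is better confirmed by reduced Srebf1, Insig1 and Scd1, though labs' findings are mixed and you should check that if it ever becomes your aim.

Here, though, you ask only whether two machines agree on identical cDNA. Whatever fasting does to a transcript, it is the same in both aliquots. Keep the panel and proceed. Plot the difference between instruments in log fold change against their mean. If they are equivalent, expect differences scattered around zero, within technical error, whether the genes rise, fall or stay level.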